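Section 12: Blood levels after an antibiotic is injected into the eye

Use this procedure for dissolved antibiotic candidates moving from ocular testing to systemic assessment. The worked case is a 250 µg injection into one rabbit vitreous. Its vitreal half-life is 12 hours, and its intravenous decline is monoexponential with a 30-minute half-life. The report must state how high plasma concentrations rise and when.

1. Lock k1 = 0.058/h for vitreal loss and k5 = 1.39/h for elimination. Refitting these measured rates could disguise a delay.

2. Write two models, because disappearance from the vitreous need not mean appearance in blood. Both use dA/dt = −k1·A. Direct entry uses dC/dt = k1·A − k5·C. Transit uses dB/dt = k1·A − k2·B and dC/dt = k2·B − k5·C. Start with the whole dose in A, and divide C by central volume for concentration.

3. Run both before booking staff. Direct entry peaks near 2.4 hours, whereas k2 = k1 gives a lower, broad maximum near 18. Repeat with k2 tripled and divided by three, since it is still unknown.

4. Collect plasma at 0.5, 1, 2, 3 and 6 hours, every 6 hours until 36, and at 48 and 72. Some drugs arrive promptly and others late, so neither end is dispensable.

5. Estimate k2 from that profile, as only plasma after ocular dosing reveals it.

6. Verify that transit improves agreement before, at and after the peak. It has not held in every laboratory, so retain direct entry if that describes your antibiotic equally well.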